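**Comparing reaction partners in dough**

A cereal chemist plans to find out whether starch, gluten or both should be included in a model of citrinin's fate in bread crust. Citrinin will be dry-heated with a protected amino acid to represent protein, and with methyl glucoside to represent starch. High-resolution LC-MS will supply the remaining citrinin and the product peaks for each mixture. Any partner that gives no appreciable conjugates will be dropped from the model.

Put real starch in the carbohydrate arm. Methyl glucoside yields barely any identifiable conjugates, if any, and could get starch wrongly dismissed. Nor does the extra citrinin loss that it causes measure binding. After heating, break the starch down with α-amylase, alongside separately heated starch that receives equal citrinin immediately beforehand, as digestion itself might generate conjugates. Look beyond the intact ester to the products lacking both water and CO₂, at m/z 369.154 and 531.207 in positive mode. If these belong mainly to the co-heated sample, keep starch in the model.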